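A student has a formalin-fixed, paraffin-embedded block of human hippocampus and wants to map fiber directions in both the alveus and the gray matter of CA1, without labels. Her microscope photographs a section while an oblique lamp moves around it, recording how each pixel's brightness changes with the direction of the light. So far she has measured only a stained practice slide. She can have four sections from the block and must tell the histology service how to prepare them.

**Question 1. What preparation should she request, and why?**

She should request sections with the paraffin left in, and scan them that way. They should be cut at about 5 µm, floated onto glass and dried, as a precaution below the wax's melting point. They should receive no xylene, alcohols, stain or solvent-based mountant.

Her technique, computational scattered light imaging (ComSLI), depends on refractive index differences, which wax probably increases around fibers. Sections in paraffin scatter strongly and give orientations in both white and gray matter. Routine xylene dewaxing leaves them almost transparent. The alveus, being white matter, would remain measurable, but CA1 gray matter would sink into noise. Staining would restore only part of that signal.

**Question 2. How does she get from slide to map?**

1. Clean the bare glass, because dust and scratches create artifacts.
2. Set the exposure on the waxed section and hold it constant. Her practice slide's setting may saturate the camera.
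3. Illuminate at about 45° and record a full rotation in 10–15° steps.
4. Divide each image by a blurred, normalized diffuser image from the same angle.
5. Find peaks roughly 180° apart in each pixel's intensity profile. Each pair gives an in-plane orientation of (φ₁ + φ₂)/2, modulo 180°, so peaks at 40° and 220° would mean 130°. Multiple pairs indicate crossings.
6. Inspect the CA1 map before removing any wax. She can then dewax, stain and rescan for anatomy.

**Question 3. How can she tell whether to trust it?**

Evidence for the gray matter advantage is limited and mostly qualitative, so she should look in CA1 itself for clear peak pairs and locally coherent directions that recur in adjacent sections. Alveus orientations should agree before and after staining, but a good alveus does not establish sensitivity in CA1. Even a reproducible orientation may come from structures other than axons.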